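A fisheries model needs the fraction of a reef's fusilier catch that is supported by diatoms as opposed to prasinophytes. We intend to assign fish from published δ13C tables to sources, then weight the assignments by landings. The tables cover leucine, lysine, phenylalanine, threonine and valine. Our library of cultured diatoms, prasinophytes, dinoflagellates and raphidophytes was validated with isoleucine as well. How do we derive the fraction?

The fraction is Σ(landings × diatom assignment)/Σ(landings), with assignments scored 1 or 0, so it inherits classification errors. Each measurement combines a baseline with a source pattern. Subtracting the sample's panel mean removes the baseline, leaving a pattern that depends on the panel. Without isoleucine, diatoms and prasinophytes overlap in one such library, although labels still appear. Therefore fit yours on six amino acids and on five, recentring each time, and compare that pair's cross-validated errors. If they overlap, obtain isoleucine, or withhold the fraction and compare individual centred amino acids between fish groups.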